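When only some green cells in a fly ovary show a defect, it is tempting to call the mutation mild. Green, after all, is supposed to mark mutant cells. But in older egg chambers, one labelling system also lights up normal cells, probably because its genetic brake is overpowered. A consistent defect can then look patchy.

Something similar happens to blood from patients with sepsis. Beads that catch granulocytes by a protein called CD66b can also catch monocytic cells bearing small amounts of it. Whatever those passengers do may be attributed to the granulocytes.

In each case, a badge trusted in one context turns out to have other wearers in the next.

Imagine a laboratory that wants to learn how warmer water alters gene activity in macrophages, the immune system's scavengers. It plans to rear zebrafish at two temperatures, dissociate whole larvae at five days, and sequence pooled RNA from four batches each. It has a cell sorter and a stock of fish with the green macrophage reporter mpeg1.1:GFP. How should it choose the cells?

Collecting everything green would repeat the fly geneticist's assumption, and pooling the RNA would hide the passengers, as it does in blood. Even in larvae this young, mpeg1.1 is active in four other kinds of immune cell: metaphocytes, dendritic-like cells, NK-like cells and neutrophils. If warmth changed their numbers, macrophages would seem to have changed their genes.

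Filtering out background glow cannot help, because these cells really make the green protein. The laboratory needs independent evidence of identity. A reasonable approach is to breed in a second macrophage reporter, red mfap4, and collect cells showing both colours. A pilot must test whether the other populations' signature genes fall away, particularly those of dendritic-like cells, which may carry both labels. If they persist, the laboratory should sequence cells individually and add up only the macrophages' counts from each batch.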